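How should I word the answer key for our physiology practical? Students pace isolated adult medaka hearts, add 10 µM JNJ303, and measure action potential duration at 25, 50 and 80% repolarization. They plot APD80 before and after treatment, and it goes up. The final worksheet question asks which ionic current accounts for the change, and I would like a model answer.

Most people would write "IKs" straight from the bottle's label. However, JNJ303 prolongs zebrafish APD80 while largely sparing that fish's IKs channel, so medaka could also be responding off-target.

Have students check whether APD80 − APD25 increases relative to vehicle, since IKs acts late. Then stabilize hearts in the IKr blocker E4031 (10 µM, 30 minutes) and add JNJ303 on top. Genuine IKs block should now prolong more. Neither sign is evident with JNJ303 in zebrafish.

Until both appear and medaka channel block is confirmed, your key should say, "The current cannot be identified."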